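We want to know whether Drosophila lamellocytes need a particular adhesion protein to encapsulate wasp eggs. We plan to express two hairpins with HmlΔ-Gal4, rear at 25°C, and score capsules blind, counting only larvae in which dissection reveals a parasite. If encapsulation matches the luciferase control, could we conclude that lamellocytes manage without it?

Uneven infestation would be most people's worry, but you avoid it by counting only parasitized larvae.

The difficulty is that your tool is chosen for a whole tissue, while your claim concerns one cell type. Where a silencing tool is inactive, protein can still be made, and normal function proves nothing. HmlΔ-Gal4 is off in lamellocytes, so you might acquit a protein they never lost.

Choose Tep4-Gal4. Best known from progenitors, it also works in lamellocytes, more strongly than atilla-Gal4, and depletes protein there while plasmatocytes retain it. Its early start probably helps by giving old protein longer to decay.

Test your setup on spread cells with frl, Rac2 or Cdc42 RNAi, which gives stellate lamellocytes. WAVE or Arp2/3 knockdown won't serve, as their shape stays normal. Then score capsules separately, and count lamellocytes, retesting with a later driver if numbers fall. Trust normal encapsulation only once staining shows that your protein has largely gone from lamellocytes.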